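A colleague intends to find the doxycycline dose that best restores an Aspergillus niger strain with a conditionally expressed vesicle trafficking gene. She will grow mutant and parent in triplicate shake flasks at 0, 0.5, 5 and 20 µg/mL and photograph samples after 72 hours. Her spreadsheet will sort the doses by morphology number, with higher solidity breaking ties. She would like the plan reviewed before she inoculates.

The tiebreaker is already inside the main score, where it can cancel an improvement in aspect ratio. This happens in one doxycycline-controlled A. niger growth mutant in shake flasks. Higher doses give larger, rounder pellets with lower solidity, so morphology number stays level. If her strain behaves likewise, the spreadsheet will find a near tie and then favour the least recovered culture.

The flasks can stay as planned. She should tabulate diameter, area, aspect ratio, solidity and pelleted share of fungal area individually, each against the parent at that dose.

Wherever solidity and aspect ratio drop together, she should inspect about 20 accurately outlined pellets per strain and dose with labels concealed, then recalculate solidity after trimming the fringe at one setting that preserves the cores. This is an aid to judgement whose accuracy is unknown. If the fringe is more like the parent's and the drop vanishes, she can omit solidity. A worse fringe or a lasting drop counts against the dose.

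I recommend deleting the tiebreaker and first trying a ranking by closeness to the parent in diameter, aspect ratio and pelleted share, with ties allowed.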